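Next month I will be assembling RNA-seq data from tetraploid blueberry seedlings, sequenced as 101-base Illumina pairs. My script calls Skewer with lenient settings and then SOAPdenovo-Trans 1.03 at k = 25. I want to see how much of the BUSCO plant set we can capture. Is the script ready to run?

Not yet. Lenient trimming will cost you about half the BUSCO genes that strict trimming captures here, even though it usually gives Trinity and Trans-ABySS a slight lift.

Replace the Skewer call with Rcorrector on defaults, followed by Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Stand by those settings even if read losses approach a quarter. With input filtered this strictly, SOAPdenovo-Trans can capture at least as many genes as Trinity at k = 21 or across multiple k-mers. Add those runs and a Trinity run, and choose after comparing BUSCO scores.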